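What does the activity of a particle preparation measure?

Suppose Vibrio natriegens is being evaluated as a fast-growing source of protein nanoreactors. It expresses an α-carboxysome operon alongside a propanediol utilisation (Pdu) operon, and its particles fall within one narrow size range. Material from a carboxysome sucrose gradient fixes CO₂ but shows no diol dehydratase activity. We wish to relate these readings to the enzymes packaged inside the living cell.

Let C be the Rubisco activity held in carboxysomes and D the dehydratase activity held in Pdu compartments. Procedure j recovers fractions cⱼ and dⱼ of these in active form. Neglecting free enzyme, we observe:

Rubiscoⱼ = cⱼ × C

Dehydrataseⱼ = dⱼ × D

One preparation reflects the cell's proportions only if cⱼ = dⱼ. Neither matching diameters nor shared shell proteins ensures this. Under carboxysome conditions, d can approach zero, giving a blank assay however large D is. Under Pdu conditions, c can do the same. The mechanism is unexplained, so we cannot interpolate to a recipe that recovers both.

Each unknown therefore needs its own established procedure.

1. Halve the unlysed culture.
2. Give one half the unmodified carboxysome purification (sonication, 47,000 × g pelleting, sucrose gradient).
3. Give the other the unmodified Pdu purification (B-PER II and lysozyme, 20,000 × g pelleting).
4. Assay both enzymes in each, obtaining four readings.

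Follow up zeros in lysates and discards. Estimate the recoveries by purifying single-operon strains both ways, since support comes only from this pair in Salmonella. Our equations omit dual-cargo particles, which require two-colour imaging of intact cells.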